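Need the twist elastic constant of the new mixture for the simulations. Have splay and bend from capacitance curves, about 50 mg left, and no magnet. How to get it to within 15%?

I'd measure the twist Fréedericksz threshold with an in-plane electric field, assuming your mixture has positive dielectric anisotropy. It gives K22 directly, takes a few milligrams per cell, and can reach 10 to 15% with care.

Use a planar cell about 10 µm thick, with electrodes on one plate about 100 µm apart, strong anchoring and low pretilt. Rub parallel to the electrode edges so that the field is perpendicular to the director. Measure the empty cell's thickness interferometrically, since its error doubles in K22. Avoid fine display-style electrodes, whose field is too nonuniform.

Apply a 1 kHz sine wave at the temperature of your capacitance measurements, and record transmission between crossed polarizers from the middle of the electrode gap. Expect a threshold of roughly 5 to 20 Vrms. Near it, use 0.1 V steps and wait at least ten seconds at each. The light tends to follow a gentle twist, so the onset is faint and judging it by eye overestimates the threshold. Fit the curve with a Jones matrix model instead.

Then K22 = ε0Δε(Ed/π)², where E is the threshold field and d is the thickness. The field is somewhat below voltage divided by electrode spacing, so calculate it with a 2D electrostatic model. Run 5CB in a matching cell first to check the method without spending your sample, then measure your mixture at two thicknesses. Disagreement points to field or anchoring errors.

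If you can't get those electrodes, compare the capacitance thresholds of planar and 90° twisted cells. The twisted threshold depends on K11 + (K33 − 2K22)/4, so a 1% voltage error can become 5 to 10% in K22, and pretilt must be fitted. I'd treat that as a cross-check. If the anisotropy is small or negative, or the two thicknesses still disagree, send about 10 mg to a group that measures elastic constants by dynamic light scattering, which needs no applied field.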